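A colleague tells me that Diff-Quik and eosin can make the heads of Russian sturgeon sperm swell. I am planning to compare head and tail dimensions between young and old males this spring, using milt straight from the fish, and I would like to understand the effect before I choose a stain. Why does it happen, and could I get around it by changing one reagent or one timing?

The part I can be firm about is that time in the solutions causes the swelling. Standard Diff-Quik, with 15 seconds in fixative, 10 in solution I and 5 in solution II, swells heads. A minute in each swells them markedly, whereas five seconds in each produces no visible swelling. Eosin on unfixed cells likewise swells heads at two minutes and not at five seconds.

Which ingredient is responsible is unknown, so I have no particular reagent to replace. Fixing differently before Diff-Quik, or fixing before eosin, would need its own check.

Nor can I escape by hurrying. The shortest Diff-Quik schedule leaves tails barely visible, and brief eosin gives poor outlines and faint tails. Staining both age groups identically would still leave me reporting oversized heads.

Spermac gives clear, measurable heads and tails in this material. It is tempting to thank its long fixation, but its drying, washing and dyes differ too, so I will take over the whole sequence:

1. I'll immerse the smear in the kit's fixative for 5 minutes.
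2. I'll air-dry it for 15 minutes at 37 °C.
3. I'll stain for 1 minute in A, 1 minute in B and 1 minute in C, washing in tap water after each.
4. I'll let it air-dry before taking pictures.

For a good view of heads alone, I could mix a drop of Trypan Blue with 10 µL of semen, smear it, leave it for 2 minutes at room temperature and rinse in tap water.

Because fixation may shrink cells a little, I'll first divide one sample among Diff-Quik, Spermac and an unstained, unactivated phase-contrast mount, then measure about 30 heads and tails from each on coded images. Against the unstained cells, bigger heads would suggest swelling, smaller heads shrinkage, and shorter tails unseen or broken tips. Small differences could come from drying or phase halos.

With that check scheduled for the first collection day, I'll run the age comparison on Spermac slides.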